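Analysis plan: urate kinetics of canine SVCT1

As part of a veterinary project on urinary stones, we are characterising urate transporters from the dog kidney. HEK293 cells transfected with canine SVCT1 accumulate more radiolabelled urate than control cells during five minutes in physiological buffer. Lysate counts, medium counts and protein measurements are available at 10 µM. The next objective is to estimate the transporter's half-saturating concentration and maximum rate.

SVCT1 is likely to require more urate than neutral buffer readily holds, so our preferred assay condition is pH 10. We will assume no loss from urate's second ionisation or from alkaline stress. Such deductions can understate activity more than twofold for the human and mouse proteins, whose five-minute uptake is roughly equal at pH 7.4 and pH 10. Support for this is modest, and the dog protein needs its own test.

That test will use 10 µM urate at both pH values, with equal sodium, 20 mM CAPS in the alkaline buffer and an incubation within the linear phase. We will compute clearance as lysate counts/(mg protein × minutes × medium counts per µL), subtract the matching controls, and give the ratio between buffers with a confidence interval.

Given undamaged cells and a ratio close to one, we will measure an alkaline series reaching 1.5 mM. Rates, calculated as clearance times concentration, will be fitted to v = Vmax × S/(Km + S). Estimates will apply to pH 10, and any Km near the upper limit will be flagged as imprecise. If the test fails, we will report neutral clearance at soluble concentrations.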